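A microscopist would expect a dye that selects four-stranded RNA in human cells to do so in malaria parasites. With QUMA-1, however, much of the glow in fixed parasites comes from DNA. Unless enzyme digestions separate the two sources, RNA gets the credit for both.

An immunologist meets a similar problem in mouse colon. The usual combination of surface markers for dendritic cells also collects unusual macrophages, raising the count and mixing the behaviour of two cell types. In each case, a selection rule has travelled beyond the setting that justified it.

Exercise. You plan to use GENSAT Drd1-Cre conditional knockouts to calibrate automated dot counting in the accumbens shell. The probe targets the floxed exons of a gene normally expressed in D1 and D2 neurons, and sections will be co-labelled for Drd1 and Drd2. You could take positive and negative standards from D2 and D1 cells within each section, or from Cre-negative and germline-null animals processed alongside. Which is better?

Solution. The first option trusts a marker to divide cells cleanly. If it also selects a second population, the standards are mislabelled from the start. D2 neurons are the unintended catch here, like the DNA and the macrophages. If they are depleted, tuning the software to call them positive will push its threshold into the noise.

Choose the separate animals. GENSAT Drd1-Cre can remove a floxed gene's mRNA from most shell D2 neurons, possibly because early recombination is permanent. This rests on one gene, but it means that their normality must be measured. The null matters too, because a one-dot rule can score about a fifth of its cells positive despite a probe aimed at the deletion. Set intensity and dot thresholds from Cre-negative and null tissue. Then score the conditionals blind, expressing each population's retention as (conditional − null)/(Cre-negative − null).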